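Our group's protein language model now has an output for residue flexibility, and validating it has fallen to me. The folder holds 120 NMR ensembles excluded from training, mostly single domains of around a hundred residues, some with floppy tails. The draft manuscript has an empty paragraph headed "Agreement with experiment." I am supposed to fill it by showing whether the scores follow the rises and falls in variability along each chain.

What would a model that knew almost nothing achieve? Language models readily pick up secondary structure, and loops are usually the variable parts. Ours could therefore correlate nicely with nothing more than that, even with the tails removed.

So the paragraph must hinge on beating a crude opponent: PSIPRED states numbered 3 for coil, 2 for strand and 1 for helix. Predicted states keep the contest fair, since both sides then see only sequence.

I'll align the models ten residues at a time, slide along the chain, and average the RMSDs each residue receives. Each protein then gets two Spearman values, with ties sharing their mean rank. I'll report their medians, the median paired difference and a Wilcoxon signed-rank test. Without a significant gain, I'll write that added skill was not shown.

A disorder predictor and DynaMine, as 1−S², will go alongside. Readers also need a realistic target, probably near 0.7. That figure is only loosely established, so I'll check it by scoring CABSflex runs from one conformer per protein.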